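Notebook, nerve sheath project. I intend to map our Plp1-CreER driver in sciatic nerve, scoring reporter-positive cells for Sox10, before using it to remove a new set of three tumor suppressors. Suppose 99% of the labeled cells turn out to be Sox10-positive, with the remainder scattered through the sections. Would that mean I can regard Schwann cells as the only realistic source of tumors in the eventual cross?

No, it would only tell me what most labeled cells in that nerve are. A rare population can be enough to produce tumors. One GFAP-CreER line reaches rare endothelial cells in skin, and deleting Pten, Trp53 and Ptpn12 with it causes angiosarcoma in almost every mouse. With only the first two deleted, the skin shows no vascular lesions, so the gene combination decides the outcome. I don't know whether my Plp1 driver reaches endothelium, and Sox10 staining won't settle it.

I need to start from the vessels. I'll give reporter mice my planned tamoxifen course, keep uninduced and Cre-negative controls, and stain nerve and skin from several sites and animals for CD31. Then I'll inspect each vessel for reporter, using confocal stacks to separate its lining from Schwann cells running alongside.

Endothelial signal that is missing from Cre-negative mice would identify a second possible source, without predicting tumors. I'll do this search before breeding, and any confirmed cells will put dark skin lesions and internal masses on my examination sheet.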